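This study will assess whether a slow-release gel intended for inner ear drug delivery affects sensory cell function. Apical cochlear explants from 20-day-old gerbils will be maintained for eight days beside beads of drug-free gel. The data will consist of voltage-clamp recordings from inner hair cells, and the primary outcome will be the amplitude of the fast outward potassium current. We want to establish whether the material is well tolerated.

Gel-exposed cells will be compared with both gel-free cultures of equal age and acute tissue. Although cells remain recordable for eight days, ordinary medium alone abolishes fast BK current by about day 5 and restores immature I_K1 (roughly 100 pA by day 8), which could mimic or conceal damage. All cultures will therefore receive roughly 2.2 mM HEDTA, with free calcium verified near 40 µM. This increases resting transducer current and helps preserve BK. Because the supporting evidence is limited, we will first confirm that gel-free cultures retain measurable BK.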